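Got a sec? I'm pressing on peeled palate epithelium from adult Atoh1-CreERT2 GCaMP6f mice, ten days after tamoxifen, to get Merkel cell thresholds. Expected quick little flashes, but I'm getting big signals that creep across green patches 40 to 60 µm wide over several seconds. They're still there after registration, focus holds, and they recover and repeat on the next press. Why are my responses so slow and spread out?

Your patches probably aren't Merkel cells. In adult palate, Atoh1-CreERT2 can label mostly other epithelial cells, which respond to pressure with large, spreading signals that pass motion checks. A Merkel cell is only about 10 µm across, and GCaMP6f is too fast to explain seconds of creep.

1. Most likely it's a wave through labeled keratinocytes, though their identity is uncertain. To test for ATP or gap junction spread, try smaller steps, then apyrase at about 10 U/mL and, separately, carbenoxolone at 50 to 100 µM. The latter isn't selective, so check washout.
2. The patches may be Merkel clusters recruited gradually, since a soft peel keeps deforming under a held probe. Support the sheet firmly, use 100 to 200 ms presses with a fine tip, and analyze single cells at 20 Hz or faster.
3. They could be taste buds, which are just that size. Check if your peel includes the soft palate, its border with the hard palate, or the incisive papilla, and trim those away.

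Take a high-magnification z-stack of a responding patch in high potassium. Separate small basal cells that brighten promptly suggest Merkel cells, a polygonal pavement suggests keratinocytes, and an onion of elongated cells is a taste bud. Then fix that piece and stain for GFP, K8 and K14. K8 marks both Merkel and taste cells, so use shape and location too. A littermate without tamoxifen will reveal leaky expression.

Labeling can vary with allele and schedule, so measure what fraction of your GFP area is K8-positive. If it's low, more tamoxifen is unlikely to help. Switch to VGLUT3-Cre, which is much more selective in palate but also labels some sensory neurons, and validate it the same way. Report your existing recordings as responses of labeled epithelial cells unless the responders are confirmed K8-positive.

For thresholds, increase the steps gradually, a minute apart, and score only the earliest rise in identified Merkel cells under the probe, excluding irregular patches. If the wave still swamps it, poke individual cells from the basal side, accepting that this measures cellular rather than tissue threshold.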